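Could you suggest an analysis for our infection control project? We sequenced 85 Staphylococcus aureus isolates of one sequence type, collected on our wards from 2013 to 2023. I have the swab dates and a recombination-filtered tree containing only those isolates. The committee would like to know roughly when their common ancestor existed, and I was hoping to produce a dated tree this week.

Your root is unknown, so estimate it within the dating fit. With branch lengths in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or use treedater or LSD with root search on.

Avoid letting TreeTime or rtt choose it by root-to-tip regression. That ignores shared ancestry, and a misplaced root forces durations that contradict the substitution counts. Even with a correct clock, something like 20-40% of such fits may fail diagnostics, while joint fits seldom do. That range comes from limited simulation, so check your own fit with DiagnoDating.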